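Label two bacterial strains identically, a microbiologist would think, and the comparison must be fair. But arabinose, used to induce a fluorescent label, can reduce secretion by Pseudomonas, for reasons unknown. A mutant that cannot secrete has nothing to lose, so the gap narrows. A treatment given to everyone can shrink the difference you came to measure.

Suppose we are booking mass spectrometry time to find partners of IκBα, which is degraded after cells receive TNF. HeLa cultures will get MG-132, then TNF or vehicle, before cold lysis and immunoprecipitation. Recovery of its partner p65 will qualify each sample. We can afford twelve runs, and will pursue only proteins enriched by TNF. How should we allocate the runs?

Again, both living groups share an additive meant only to help detection. MG-132 is our arabinose, and unstimulated cells are our mutant, with little induced binding to lose. If the drug hampers recruitment, we discard a real partner.

For IκBα that is conjecture. But with HMG CoA reductase, on slender evidence, MG-132 reduces bound UBIAD1 while preserving the bait and increasing bound Insig-1. Good p65 recovery therefore cannot vouch for an absence.

The bacteria need some label, whereas we can simply omit our additive. Choose an early harvest from an inhibitor-free time course, then give six runs to triplicates of TNF and vehicle without MG-132. Spend the other six on the same pair with it, normalize partners to bait, and never drop a protein on those last six alone.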